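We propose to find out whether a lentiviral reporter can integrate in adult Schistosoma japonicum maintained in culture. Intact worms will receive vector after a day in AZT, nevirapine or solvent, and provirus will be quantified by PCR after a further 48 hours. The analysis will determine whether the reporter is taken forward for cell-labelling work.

A provirus signal can resist inhibitors in a host where the vector does integrate. This is known for intact Schistosoma mansoni schistosomula. Our species and stage differ, so we will check the drug control before relying on it.

The same drug and vector stocks will be applied to mammalian cells and read with the same PCR. If the signal falls in both hosts, the control will be retained. If it falls only in mammalian cells, the worm drug comparison will be dropped and will not count against transduction.

Further worms will receive DNase-treated vector, either active or heated at 65°C for two hours, at equal doses. Because heat sensitivity alone cannot place DNA in a chromosome, we will also sequence junctions. Reads must contain the vector end and at least 30 uniquely mapped host bases at mapping quality 30. Junctions with the long terminal repeat's final CA directly against host sequence will be tabulated separately as bearing the integrase signature.

The reporter will advance if it yields both these junctions and a heat-sensitive signal.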